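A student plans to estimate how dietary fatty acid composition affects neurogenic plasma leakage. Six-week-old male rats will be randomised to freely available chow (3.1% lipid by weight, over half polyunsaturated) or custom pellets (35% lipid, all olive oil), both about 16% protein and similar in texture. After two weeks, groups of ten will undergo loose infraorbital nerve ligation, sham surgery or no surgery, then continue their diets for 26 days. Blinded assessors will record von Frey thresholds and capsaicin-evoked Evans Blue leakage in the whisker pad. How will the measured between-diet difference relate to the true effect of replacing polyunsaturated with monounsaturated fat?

It helps to work out what each diet actually supplies. The chow contains roughly 1.6 to 2 g of polyunsaturated fat per 100 g. Olive oil is roughly 10% polyunsaturated, so the custom pellets contain about 3.5 g, alongside some 25 g of monounsaturated and 5 g of saturated fat. Even allowing for rats eating less of the richer food, their polyunsaturated intake will be similar or higher. Its share of the fat falls, but mainly you are adding fat, elevenfold.

That also raises energy density, roughly from 3.3 to 5 kcal/g. Matching protein at 16% by weight therefore leaves about a third less protein per calorie, with much less carbohydrate. Growing rats will eat more energy, less protein or both, and forty days is long enough for that to affect adiposity, inflammation and nerve sensitivity. Similar body weights would not show that the diets were otherwise equivalent.

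You might hope that sham and unoperated groups would cancel this, but they remove only dietary effects that are the same with and without injury. High fat intake can alter the response to ligation itself, plausibly by as much as fatty acid composition does.

The measured difference will therefore estimate the effect of a high-fat olive oil diet versus chow, and could exaggerate, hide or reverse the true substitution effect. To isolate that, have the student use one purified base with equal fat, energy, protein and micronutrients, swapping only the oil, ideally high-linoleic for high-oleic sunflower oil.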